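A mouse geneticist would ordinarily take a bent spine in a kidney-specific knockout to be a consequence of kidney dysfunction. Yet the kidney driver γGT-Cre can also delete genes in the spine, even when a limb bone tests negative. The deformity possibly arises on the spot.

An ecologist might likewise count every product of "genus-specific" primers as a species of the diatom *Pseudo-nitzschia*. In Arctic samples, a cold-water diatom of another genus amplifies too, and its comings and goings can mimic an ecological trend. Both workers risk attributing to their target whatever else their tool touches.

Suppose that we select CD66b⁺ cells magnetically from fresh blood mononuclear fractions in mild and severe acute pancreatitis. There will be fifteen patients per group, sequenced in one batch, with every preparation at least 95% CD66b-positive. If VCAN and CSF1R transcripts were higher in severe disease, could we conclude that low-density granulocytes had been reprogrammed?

The conclusion rests on one label keeping its meaning across disease states. Where a label covers several populations, a shift in their proportions looks like a change within one. The beads correspond to the driver or primers, and the transcripts to the bent spine or apparent trend. Since VCAN and CSF1R are typical of monocytes, extra monocytic cells could produce this result with no granulocyte changing at all. Unlike a stray PCR peak, however, their contribution cannot simply be struck from a bulk profile.

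Reprogramming would therefore remain unproven. In sepsis, CD66b beads can retain CD66b-low CD14⁺ monocytic cells with the CD66b-high granulocytes, and the purity figure includes both. Whether pancreatitis does the same needs testing. Stain each preparation for CD66b and CD14 before and after selection. Ask whether the two transcripts track the monocytic fraction, and whether the group difference survives adjustment for it. To assign the change to granulocytes, look for it in sorted CD66b-high CD14⁻ cells.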